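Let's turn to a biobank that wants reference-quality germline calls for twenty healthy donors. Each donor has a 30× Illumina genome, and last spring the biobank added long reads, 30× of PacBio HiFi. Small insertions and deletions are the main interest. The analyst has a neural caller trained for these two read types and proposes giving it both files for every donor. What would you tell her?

Tell her to go ahead with both. You may remember that a second dataset can make a callset worse, and it is worth recalling when. The trouble comes from laying noisy reads over evidence that is already good. Put a shallow R9.4.1 Nanopore run on top of a full-depth Illumina genome, and the long reads argue about how long each homopolymer is. You can end up with something like triple the error, however well the training matched.

Now look at what her long reads are. They are HiFi, accurate read by read, and she has plenty of them. That source of confusion is missing. She has two strong datasets whose weaknesses differ, so each can settle sites the other leaves doubtful. Compared with HiFi alone, she might remove around half of her indel errors.

Groups have had varied results with combining platforms, so she should do the routine validation you would do for any pipeline. She takes a known genome the model hasn't seen, matches her coverage, and confirms that indel F1 is highest with both inputs. Then she runs her donors as planned.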